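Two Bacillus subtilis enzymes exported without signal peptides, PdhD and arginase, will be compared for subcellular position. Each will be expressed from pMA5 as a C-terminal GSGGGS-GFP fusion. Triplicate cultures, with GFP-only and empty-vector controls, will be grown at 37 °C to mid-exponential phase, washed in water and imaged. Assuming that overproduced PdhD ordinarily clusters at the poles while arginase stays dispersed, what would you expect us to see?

The microscope responds to folded, matured GFP in or on the washed cells. Exported protein is largely discarded with the medium, so the images report where the retained pool sits.

A bulky tag might hinder export. To change this comparison, however, it would have to redistribute the protein inside the cell. During exponential overproduction, most of either enzyme is probably intracellular anyway, so retaining a little more should mainly affect brightness. Blocked export would matter for a claim about the exit route, but hardly for position.

The tag could also create or hide a pattern. Weakly dimerising GFP can cluster oligomeric partners such as arginase, while cleavage could release diffuse GFP that masks foci. Either effect would need to involve a substantial share of the fusion, and neither is the default expectation with soluble enzymes and a flexible linker. A monomeric GFP and an anti-GFP blot would address both. If PdhD had no polar preference, its cells should resemble the evenly filled GFP-only control, while empty-vector cells reveal the much fainter autofluorescence.

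The expected result is therefore bright PdhD-GFP spots at one or both poles, possibly also near division sites, over a weaker cytoplasmic background. Arginase-GFP and GFP alone should fill the cytoplasm fairly evenly, and empty-vector cells should be nearly dark. This would show different positions under overproduction, without establishing that the poles are export sites, since aggregates also collect there.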